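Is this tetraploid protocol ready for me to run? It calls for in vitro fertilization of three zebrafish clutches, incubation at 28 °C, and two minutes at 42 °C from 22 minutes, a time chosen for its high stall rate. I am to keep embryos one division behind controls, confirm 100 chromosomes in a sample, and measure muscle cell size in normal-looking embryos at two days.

Every check here asks whether the intervention took, yet the measurement needs undamaged animals. An intervention can take perfectly at a stage when the cell withstands it badly. My stalls and chromosome counts could all look right, and still leave too few normal embryos to measure, because at 22 minutes I would be heating the onset of mitosis.

So I will change the timing first. Health depends on the stage heated, and doubling efficiency can't tell me about it. For reasons nobody knows, tolerance peaks in the two minutes or so between pronuclear fusion and prophase, near 18 minutes. That becomes my default. Since our embryos may run slightly fast or slow, I will compare 16, 18, 20 and 22 minutes within each clutch, keep both one-cell and two-cell stalls, and choose by normal one-day tetraploids per embryo treated.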